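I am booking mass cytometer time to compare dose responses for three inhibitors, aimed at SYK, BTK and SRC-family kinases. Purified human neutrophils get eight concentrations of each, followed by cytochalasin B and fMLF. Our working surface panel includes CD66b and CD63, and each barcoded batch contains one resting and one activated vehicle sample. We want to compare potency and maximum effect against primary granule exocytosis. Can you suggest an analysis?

Fit your curves to released myeloperoxidase (MPO), and add an unstimulated partner at every drug concentration. Because CD63 also rides on other vesicles, its curve could level off near halfway even though cargo release has ceased. That may happen for one target and spare another, distorting your comparison. Interfering with kinases can also reduce CD63 at rest, which a single baseline mistakes for efficacy.

Keep cell counts and incubation times identical. Before fixing or barcoding, chill and pellet the samples, and bank the liquid at −80°C with protease inhibitors. Quantify MPO by ELISA within its standard range. Stain CD63 before any permeabilization, and include a viability stain so you can reject toxic doses.

Let Δ be activated minus unstimulated at the same dose. For each donor and readout, inhibition is 100 × (1 − Δdrug/Δvehicle). Compare MPO curves from at least three independent donor experiments, with CD63 overlaid.

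These concerns rest on limited mouse knockout work, and short drug exposures may move baselines less. Your paired samples will show whether they do.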